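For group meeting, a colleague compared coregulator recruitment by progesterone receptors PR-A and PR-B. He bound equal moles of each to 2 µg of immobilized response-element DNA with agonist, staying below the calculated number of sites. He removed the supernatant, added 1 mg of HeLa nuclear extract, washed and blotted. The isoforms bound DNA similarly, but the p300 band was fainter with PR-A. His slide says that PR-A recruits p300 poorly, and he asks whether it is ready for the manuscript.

The conclusion is premature, because a single input cannot distinguish a weak recruiter from an overloaded one. Extra receptor can lower coactivator recovery, and isoforms that bind DNA alike may peak at inputs several-fold apart. Neither spare DNA sites nor removal of the supernatant rules this out. Receptor released into the extract might sequester coactivators, although that mechanism is untested and the decline may not occur with PR.

He should repeat the entire assay with each isoform at doubling inputs from 0.06 to 4 µg, plus a receptor-free sample, holding everything else constant. SRC-1 can serve as a benchmark separate from p300. He should also probe a second established coactivator, a shared receptor epitope and a receptor-independent loading control.

Each isoform's working input is the smallest that gives near-maximal SRC-1 over background, provided the second coactivator recovers well. A best signal at either end calls for a wider series.

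He can then compare three independent pulldowns on one gel, reporting absolute p300 and (p300 − receptor-free signal) / receptor retained after washing. The claim should also hold at adjacent inputs and in chromatin immunoprecipitation.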